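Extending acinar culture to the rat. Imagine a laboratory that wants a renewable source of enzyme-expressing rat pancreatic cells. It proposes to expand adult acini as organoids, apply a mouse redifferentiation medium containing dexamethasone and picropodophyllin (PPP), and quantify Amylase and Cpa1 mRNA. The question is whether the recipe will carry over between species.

A recipe's timing has to be evaluated along with its ingredients. Expanded mouse acinar organoids show strong late enzyme mRNA induction when 10 µM dexamethasone and 0.2 µM PPP are supplied for four days and then omitted for four. Supplying them for all eight, the natural default, loses this response. In rat cells, the same behavior is a possibility to check for.

To do so, distribute one preparation among base alone, four-day treatment and eight-day treatment, with identical vehicle and feeding. Maintain the base supplements in every group, as omitting nicotinamide impairs recovery in mouse cultures. Assay both transcripts on days 0 and 8, then repeat with other animals. The outcome identifies the better schedule without revealing a mechanism.

Such staging concerns expanded cells. Fresh mouse acini need only base plus 10 µM Y-27632.

When neither treatment outperforms base, investigate passage, expansion conditions, genotype and drug potency. When eight-day treatment surpasses base and does at least as well as the shorter exposure, retain it. When the shorter exposure performs best, make day-4 withdrawal standard.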